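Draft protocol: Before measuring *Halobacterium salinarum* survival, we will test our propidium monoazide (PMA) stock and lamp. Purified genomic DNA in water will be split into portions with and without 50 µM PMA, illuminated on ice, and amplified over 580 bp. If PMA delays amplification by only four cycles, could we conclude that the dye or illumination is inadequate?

Comments: An inaccurate DNA concentration is little concern, since both portions come from one tube.

Weak action by an added reagent can mean that it never reached its target, but that requires something in the way. With whole *Halobacterium* in brine, the protein coat probably obstructs PMA and salt weakens it, so dead cells seem alive. Your DNA is purified and in water, with neither coat nor brine. It should shift by roughly thirteen cycles, so four would indeed implicate the dye or light. Proceed as drafted.

1. Incubate both portions for ten minutes in darkness.
2. Illuminate at 470 nm for forty minutes, then amplify.
3. If the shift is small, change the dye stock and the exposure one at a time.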